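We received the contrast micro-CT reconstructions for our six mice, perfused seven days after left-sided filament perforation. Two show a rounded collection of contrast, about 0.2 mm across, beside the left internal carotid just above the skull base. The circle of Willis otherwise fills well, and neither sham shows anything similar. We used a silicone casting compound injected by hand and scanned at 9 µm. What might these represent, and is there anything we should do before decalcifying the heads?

My best guess is pseudoaneurysms at the perforation site, although hand injection could have forced silicone through a fragile repair. The position fits, since the filament can pierce the carotid just inside the skull, well short of the bifurcation. A filled vein or vascular loop is less likely. Two clean shams cannot exclude leakage, since their arteries were never punctured.

Before decalcifying:

1. Reslice the data in three planes. A smooth sac with a neck favors pseudoaneurysm, irregular tracking suggests leakage, and an entering and exiting vessel suggests a loop.
2. Record distances from bony landmarks and the carotid bifurcation, and do any rescans now, while bone is visible.
3. Keep the brain and cast in place, because pulling could tear the sac.

Then use EDTA and cut serial sections from the carotid canal onward for H&E, elastin and trichrome. Interrupted elastic lamina with an organizing wall around the cavity supports pseudoaneurysm, even if the silicone drops out.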